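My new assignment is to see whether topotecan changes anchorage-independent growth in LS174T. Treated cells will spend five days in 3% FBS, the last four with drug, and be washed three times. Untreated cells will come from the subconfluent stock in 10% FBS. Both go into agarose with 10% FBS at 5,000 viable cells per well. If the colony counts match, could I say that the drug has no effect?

Free drug carried into the gel is what people will ask about, but three washes should dispose of it. What bothers me is that the groups will have been fed differently beforehand, and a shared final medium needn't reset them. Visceral fat from fasted rats fails to show a response to angiotensin II that fat from fed rats shows in identical culture, probably because a signalling protein has run low.

My treated cells are the fasted donors and my comparator is fed. If the lean days lower cloning and the drug offsets that, equal counts would conceal a real effect.

So I couldn't say it. Untreated LS174T makes few or no colonies after five days in 3% FBS, even with 10% in the agar, though the reason isn't known. Matching the stock could therefore be a large rise over the proper baseline. I'll seed vehicle and drug arms together at both 3% and 10%, harvest them identically, and plate triplicates. Then I'll take treated minus vehicle efficiency at each level. A rise only at 3% could mean that the drug preserves or restores an existing ability.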